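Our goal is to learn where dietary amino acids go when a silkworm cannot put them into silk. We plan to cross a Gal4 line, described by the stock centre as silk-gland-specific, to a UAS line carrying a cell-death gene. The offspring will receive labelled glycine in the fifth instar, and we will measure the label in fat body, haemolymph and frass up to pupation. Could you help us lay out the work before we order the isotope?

First establish that this cross gives living larvae without silk glands. Every allocation measurement depends on that, and a stock description cannot establish it.

In Drosophila, the catalogued salivary gland drivers AB1-, C147-, T155- and 34B-Gal4 give no surviving larvae with UAS-hid, presumably by acting in vital tissues too. Yet the glands can be spared from the animal: a third-chromosome, GawB-derived hsp70-Gal4, used without heat shock, gives larvae that have no detectable glands and can pupariate. That fly line's behaviour may not be shared by a silkworm heat-shock construct, so choose your driver by testing it.

1. Obtain your intended driver and, if available, a second independent silk gland driver.
2. Cross each to a nuclear fluorescent reporter alone, and in parallel to the death gene together with the reporter.
3. Rear about 50 hatchlings of the right genotype per cross, using the diet and temperature planned for labelling. Keep extra siblings for dissection.
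4. At each instar, search a few reporter-only larvae for fluorescent nuclei outside the silk glands. Use these animals because the death gene can remove the very cells that would reveal stray expression.
5. Dissect a few larvae from the ablation crosses at the same stages, and confirm that the glands are gone before the planned glycine feed.
6. Count the animals that reach the fifth instar and pupation, and use those counts to size the main cross.

If a driver leaves no survivors, try another before concluding that silkworms need their silk glands to live. Reject one with stray expression even if its larvae survive, since damage elsewhere could itself redirect amino acids.

Order the isotope once one driver shows confined expression, timely gland loss and enough survivors, and use its reporter-only offspring as your intact controls.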